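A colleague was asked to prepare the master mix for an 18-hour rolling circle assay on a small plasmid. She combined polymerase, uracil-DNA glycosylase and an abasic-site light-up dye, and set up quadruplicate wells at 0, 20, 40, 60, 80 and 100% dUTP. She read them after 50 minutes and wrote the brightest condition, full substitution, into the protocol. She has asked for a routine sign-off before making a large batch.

Hold the batch, because the mix was selected at 50 minutes and will be used at 18 hours. In this chemistry, the best fraction changes as the reaction proceeds. Generous dUTP dominates for about the first 100 minutes, yet less than roughly 2% yields the stronger signal in the end. Quadruplicates make the early ranking precise without making it last. Her evenly spaced series also jumps over the whole range likely to win.

She should redo the selection with 18 hours fixed as the decision point and 1% as the provisional choice. A suitable series is 0, 0.5, 1, 2, 10 and 100% of a constant 1 mM pool of dUTP plus dTTP. Reasonable accompanying conditions are 1 mM of each remaining nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.

Before pipetting, she should compare sites with dye. Potential sites are approximately the dUTP fraction times the amount of that pool used. Full substitution could thus generate twenty times more sites than the dye can label, with the balance falling at 5% if the pool is exhausted. This arithmetic does not predict the optimum. Quenching and duplex destabilization by closely packed labels probably matter too, though the mechanism is uncertain.

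She should then log fluorescence through hour 18, remove the background given by the dUTP-free wells, and order the conditions by their last readings. The traces will show whether sparse labeling is still gaining after dense labeling has stalled. A win at 0.5% calls for still lower fractions. The best level and those flanking it should then be replicated.

Sign-off should depend on those curves, since the reversal has not been widely tested. Approval will cover only this template, enzyme, dye and nucleotide concentration. It will not extend to low-yield reactions such as short primer extensions, where high dUTP remains appropriate.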